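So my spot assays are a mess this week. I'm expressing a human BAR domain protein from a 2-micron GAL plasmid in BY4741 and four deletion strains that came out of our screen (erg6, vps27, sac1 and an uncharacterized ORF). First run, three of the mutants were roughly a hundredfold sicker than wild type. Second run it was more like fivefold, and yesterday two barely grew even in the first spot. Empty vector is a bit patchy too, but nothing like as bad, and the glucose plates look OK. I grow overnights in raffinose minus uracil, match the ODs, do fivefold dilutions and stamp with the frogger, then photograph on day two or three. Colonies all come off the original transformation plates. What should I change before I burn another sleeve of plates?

Retransform first, ideally with a CEN version of the GAL plasmid alongside. My best bet is variable 2-micron copy number, which changes the dose of a toxic protein, made worse by colonies aging on the original plates.

1. Use fresh transformants, three or four per strain, and keep them on glucose minus uracil. Freeze stocks straight away. Large differences between transformants point to copy number or suppressors.
2. Dilute the raffinose overnights and give them two doublings before spotting at mid-log. Matching ODs doesn't match viability or readiness to induce, and sick mutants can struggle in raffinose.
3. Pour one batch of plates with 2% filter-sterilized galactose and dry them evenly. Your patchy empty vector suggests that plates, stamping or poor growth on galactose contribute too.
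4. Resuspend the wells just before stamping, or pipette 3 to 5 µl spots. Duplicate plates that disagree implicate transfer or plates.
5. Photograph at both 48 and 72 hours, and score each mutant against its own empty vector on the same plate.

Pilot this with wild type and your most erratic mutant. If it still wanders, blot for expression and integrate a single copy. Allow extra cells and DNA for erg6, which transforms poorly.

Once the hits repeat, check specificity, since lipid mutants such as erg6 and sac1 might struggle with any abundant membrane-targeted protein. Compare with GFP sent to the same membrane from the same vector (for the plasma membrane, add Ras2's last nine residues to GFP's C terminus).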